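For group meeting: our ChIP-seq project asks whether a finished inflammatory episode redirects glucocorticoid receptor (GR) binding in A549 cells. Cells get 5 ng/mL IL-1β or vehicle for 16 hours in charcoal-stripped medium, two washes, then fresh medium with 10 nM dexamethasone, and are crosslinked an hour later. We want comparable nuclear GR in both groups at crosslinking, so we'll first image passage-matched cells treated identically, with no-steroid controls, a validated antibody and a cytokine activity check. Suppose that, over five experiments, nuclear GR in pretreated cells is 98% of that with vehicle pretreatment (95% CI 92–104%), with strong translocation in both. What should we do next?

The imaging was meant to tell us whether a difference in binding could simply reflect less receptor reaching the nucleus. Our interval allows about 8% less or 4% more. Even if occupancy followed nuclear GR proportionally, the worst case would be a shift of about 0.12 on a log2 scale, below ordinary ChIP replicate scatter and far below the roughly twofold changes at particular sites that we would call redirection.

Could the match be hollow? An inactive batch of IL-1β or an antibody reporting background would make the groups look alike, but we have the activity check, the validation and strong translocation against no-steroid controls. Saturating steroid might hide reduced sensitivity, although 10 nM dexamethasone is within a few fold of the receptor's dissociation constant. In any case, we need equal nuclear GR at this dose and this hour, which is exactly what we measured.

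We might also wonder whether treated cells consume or inactivate the steroid differently. Ten millilitres contains 100 pmol, against perhaps a couple of picomoles of receptor in ten million cells, so binding will hardly deplete it. IL-1β can alter cortisol metabolism, but dexamethasone is comparatively resistant and arrives in fresh medium for only an hour. Any important loss would also have shown up in the images.

Then there is carryover. If each wash leaves a few percent behind, two washes and the final medium take 5 ng/mL down to around a picogram per millilitre or less, a negligible fresh stimulus. NF-κB activity and opened chromatin may well outlast the cytokine by an hour, but those are among the routes by which the episode could redirect GR. Our result will describe binding an hour after withdrawal, as designed.

We can be confident that unequal nuclear GR will not explain a substantial redistribution. The check has answered its question, so we should go on to the ChIP-seq with the treatment and timing unchanged.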